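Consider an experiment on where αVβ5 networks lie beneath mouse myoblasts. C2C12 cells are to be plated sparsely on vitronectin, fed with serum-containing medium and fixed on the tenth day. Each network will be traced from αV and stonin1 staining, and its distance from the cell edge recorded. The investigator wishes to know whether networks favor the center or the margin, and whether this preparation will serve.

Vitronectin is the customary coating for αVβ5 work, and its weakness is that a brief culture may end before networks develop. Myoblasts on it show focal adhesions after one day and small plaques after roughly four. An investigator who must fix within three days is therefore better served by fibrillar collagen I, on which networks form in that time.

Here, however, fixation falls on day ten, by about which point networks have formed on vitronectin as well. The reason for choosing collagen does not apply, and adopting it would add the work of casting a gel thin enough for imaging.

The proposed tracing is also sound. Clathrin occupies only around a fifth of network area and would give an incomplete map, whereas αV and stonin1 show the full structure. A vinculin stain sets focal adhesions aside, and an interconnected shape distinguishes networks from plaques and retraction fibers.

The investigator should coat with vitronectin at 5 µg/mL, keep the ten-day schedule and measure the distances as proposed.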